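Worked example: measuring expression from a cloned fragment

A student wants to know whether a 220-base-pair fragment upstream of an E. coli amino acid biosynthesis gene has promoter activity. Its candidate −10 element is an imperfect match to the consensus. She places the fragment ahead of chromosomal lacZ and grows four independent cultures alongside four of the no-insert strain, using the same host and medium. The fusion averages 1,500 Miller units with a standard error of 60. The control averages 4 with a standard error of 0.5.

First compare the size of the signal with the background, because this decides which control is needed. Here the fusion reads several hundred times higher than the no-insert strain, so ordinary subtraction is appropriate.

The choice of control becomes important when a fusion reads within a few-fold of that strain. Inserted DNA can change the background, perhaps by reducing read-through or altering the transcript's stability. A decrease of a few units can then conceal a weak promoter completely. Such cases require the same fragment with its promoters inactivated by −10 point mutations. At 1,500 units, however, a shift of that size is far smaller than the variation between cultures, and the student can proceed without mutants.

1. Confirm that the assay was in its linear range. Strong fusions develop color quickly, so repeat with less sample if the absorbance was too high or the reaction too brief to time accurately.
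2. Confirm that the strains are comparable. These were grown together in the same host background and medium, and each replicate was a separate culture.
3. Subtract the control mean from the fusion mean. This gives 1,500 − 4 = 1,496 Miller units.
4. Combine the standard errors by taking the square root of the sum of their squares. This gives √(60² + 0.5²), or about 60 units.
5. Round to a sensible precision and report the growth conditions and number of cultures with the result.

The student concludes that the fragment has clear promoter activity in the tested orientation, amounting to about 1,500 Miller units with a standard error of 60. Even if its true background were zero, or double the control value, the estimate would move by less than one percent. Identifying exactly where transcription begins is a separate question, which primer extension could answer.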